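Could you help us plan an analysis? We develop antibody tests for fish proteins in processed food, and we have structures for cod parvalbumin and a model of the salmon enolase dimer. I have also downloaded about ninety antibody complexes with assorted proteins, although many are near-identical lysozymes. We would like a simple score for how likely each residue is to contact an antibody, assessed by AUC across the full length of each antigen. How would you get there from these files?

The decision that matters most is what you compare the contacts with. Use all the remaining antigen residues, however deeply buried. An exposed-only comparison seems natural because antibodies touch surfaces, but your assessment rewards telling surface from core. Amino acid composition, summed over a region, does that well. Stricter burial cutoffs remove more of this signal and can cost several hundredths of AUC, which a separate exposure term does not fully repay.

1. Divide the complexes into folds by homology, and do all fitting within the training folds. Down-weight redundant sequences such as your lysozymes.

2. Label residues within 4 Å of antibody as epitope and everything else as background. Add pseudocounts and calculate L(a) = log[p_epitope(a)/p_background(a)] for each amino acid. Do not filter or match by accessibility.

3. Take all geometry from the biological assembly with the antibody removed. For your enolase, that means the dimer.

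4. At each position, calculate S = Σ(1 − 0.8d/k)L over all residues whose Cα distance d is within k. Search k from 4 to 28 Å, expecting a broad radius near 22 Å. Skip smoothing along the sequence.

5. Let E be minus the neighbour count in the half-sphere facing the side chain, and tune α in (1 − α)S + αE. Judge alternative exposure measures by the combined score. Expect only about 0.01 of extra AUC.

6. Evaluate S, E and the blend on the same folds, dropping an antigen's other known epitopes from its negatives. Calculate AUC per antigen, average within families, and pair the comparisons by family. Accept a filtered table only if it wins here.

7. Examine strong false positives for missing subunits, glycans or membrane.

The table will partly describe surfaces, so avoid presenting it as pure antibody preference. For ranking exposed residues alone, the better background is uncertain, and you should try both using surface-only AUC.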